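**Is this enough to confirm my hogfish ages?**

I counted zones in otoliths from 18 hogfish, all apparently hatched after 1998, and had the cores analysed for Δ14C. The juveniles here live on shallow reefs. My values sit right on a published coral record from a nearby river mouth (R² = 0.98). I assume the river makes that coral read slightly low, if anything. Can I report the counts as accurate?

**Best answer:** Not yet. Even beside a river, a tightly fitting coral series can read higher than local fish. Because Δ14C is falling, matching a high reference means your birth years are too late and your ages too young.

Measure the offset using edges of archived local adult otoliths with known capture dates, each dated to its formation midpoint. Compare slope and level over shared years. For matching cores, estimated minus true age ≈ −(coral Δ14C − edge Δ14C)/|slope|, so an excess of 5‰ hides roughly two years. Then retest your counts against the otolith line.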